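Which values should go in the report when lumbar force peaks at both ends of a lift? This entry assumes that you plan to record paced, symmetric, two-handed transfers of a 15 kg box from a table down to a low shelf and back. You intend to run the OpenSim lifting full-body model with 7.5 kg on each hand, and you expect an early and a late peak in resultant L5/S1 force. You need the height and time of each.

Reading those peaks straight off the curve would overstate most of them. Expect table-height peaks roughly 20–25% too high and shelf placement about 10% too high, with timing displaced towards the start or end by up to a tenth of the phase. The shelf pickup can be accurate, so its agreement does not vouch for the others. The likely cause is that the model carries the entire box while the surface still supports part of it. Welding a box to the hands is no improvement. These figures are not correction factors, and labs differ in what they find, so check your setup as described below.

1. Capture body markers, box markers and ground reactions simultaneously, with six-axis load cells on both handles.
2. Convert handle forces, moments and application points to laboratory coordinates and enter them as external loads. Remove the 7.5 kg from each hand so that the box is not counted twice.
3. Locate pickup and placement on the box's vertical trajectory. Its first movement need not mean that the hands bear it fully. Split each phase into quarters and take the early and late peaks separately.
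4. For runs that use added mass, plot L5/S1 force with the vertical pelvis residual, the artificial balancing force, for a few trials, and mark surface contact. Where the residual exceeds 5% of peak net external force at a spinal peak, regard that peak as unverified and compare it with instrumented trials.
5. State both the maximum and the root-mean-square residual, since the latter can conceal spikes. A spike does not size the spinal error, and a small residual does not verify hand moments or horizontal forces.
6. If the check fails and you cannot obtain load cells, try omitting surface contact from the analysis. Real peaks may go with it, so do not call the remainder the task maximum.

Report peak heights and times from the measured hand forces, and reserve added mass for the middle half of handling.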